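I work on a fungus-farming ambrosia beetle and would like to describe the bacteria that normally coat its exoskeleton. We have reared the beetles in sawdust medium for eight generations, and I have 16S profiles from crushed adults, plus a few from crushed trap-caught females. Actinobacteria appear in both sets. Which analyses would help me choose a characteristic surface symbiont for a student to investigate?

Profiles like yours arise from everything on and inside an insect, including whatever settled there during rearing. In fungus-farming ants, captivity can add surface Actinobacteria that wild workers lack, although one genus retains its native strains for years. Some ants also carry nearly identical bacteria in the gut instead. Overlap between your two sets therefore does not establish a natural surface partner. The ant evidence is limited and may not transfer, so test your beetle directly.

1. Open several independent wild galleries and immediately preserve young and mature adults.
2. Sequence dissected cuticle and gut separately, without culturing, and run blanks. Keep the fungus-carrying organs separate too.
3. Shortlist taxa that consistently exceed the blanks on wild cuticle, even if they are not dominant.
4. Leave taxa known only from crushed or reared beetles unassigned.
5. Rear beetles from those same galleries and sample again. Taxa appearing only afterwards were probably acquired in the laboratory.

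Give your student a candidate from the wild-cuticle shortlist.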